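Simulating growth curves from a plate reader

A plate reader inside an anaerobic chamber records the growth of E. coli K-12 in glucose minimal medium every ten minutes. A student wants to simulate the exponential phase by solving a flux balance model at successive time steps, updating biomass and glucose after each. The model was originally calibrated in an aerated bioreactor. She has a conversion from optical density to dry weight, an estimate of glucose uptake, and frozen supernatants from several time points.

Every time step inherits the model's ATP maintenance, so this must be replaced before the simulation starts. Fitted maintenance absorbs whatever ATP the model believes respiration supplies, and totals about 70 mmol/gDW/h in rapid aerobic growth. The anaerobic figure is near 20 and hardly depends on growth rate. Turning off oxygen alone can therefore lower the predicted rate of fast growth by a third to a half, and the resulting biomass error compounds along the curve.

With oxygen closed, start the maintenance reaction's lower bound at 20 mmol/gDW/h. Reduce growth-associated maintenance in the biomass reaction to about zero, adjusting ATP, water, ADP, phosphate and protons together while retaining ATP incorporated as a building block. Protein polymerization is already covered. Repeat the simulation with both parameters varied.

Distrust the curve as glucose runs out. At about 2.5 ATP per glucose, maintenance alone requires an uptake of roughly 8 mmol/gDW/h.

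These values may not hold everywhere, as laboratories report mixed results. The student should assay her supernatants and compare acetate, ethanol and formate production with the simulation.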